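Dear Tomas,

It is easy to read "hydroxyl correction" in a simulation protocol and suppose that it suits every hydroxyl. In the AMOEBA model, however, that adjustment to the charge distribution was fitted to small alcohols, and in dilute glucose it weakens hydrogen bonding all around the molecule. A number can look universal while really describing the few cases that produced it, and it then lends their character to everything else.

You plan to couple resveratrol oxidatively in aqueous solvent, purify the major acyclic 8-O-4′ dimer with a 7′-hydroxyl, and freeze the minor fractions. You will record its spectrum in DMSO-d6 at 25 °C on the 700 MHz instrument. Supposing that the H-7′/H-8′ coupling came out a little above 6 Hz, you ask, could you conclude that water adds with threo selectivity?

That value suggests threo only because it is nearer 7–9 Hz than 3–4 Hz. Those ranges belong to neolignans, chiefly in chloroform, as the correction belongs to small alcohols, and your dimer is the glucose of this story. The comparison can't tell us how the ranges will fail, but here the answer is known. In DMSO, threo gives about 6.4 Hz and erythro 6.3 Hz, probably because each averages over several conformers. You would announce threo selectivity whichever isomer predominated.

ROE cannot decide it, and making a 7′-ether restores neither test. Purify the minor isomer as well, and locate C-7′ and C-8′ in both by HSQC and HMBC under identical conditions. Threo should have both about 0.5–1 ppm further downfield. Then read the H-8′ doublets in acetone-d6, expecting about 7.0 Hz for threo and 5.8 Hz for erythro. Claim threo selectivity only if your major product has both the downfield carbons and the larger acetone coupling.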